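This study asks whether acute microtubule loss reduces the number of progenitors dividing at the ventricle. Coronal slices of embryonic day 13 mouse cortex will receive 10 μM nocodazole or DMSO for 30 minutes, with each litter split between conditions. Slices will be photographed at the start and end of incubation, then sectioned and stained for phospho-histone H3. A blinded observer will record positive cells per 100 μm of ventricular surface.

**Primary outcome.** We will compare mitotic density after correcting for surface expansion. Nocodazole can thin the wall and extend its apical edge by roughly 20–30%, so raw density could drop by about a fifth with no change in mitotic number.

**Calculation.** We will trace the apical contour between the same landmarks in both photographs. The factor s will be the treated after/before length ratio divided by the DMSO ratio. For each treated slice, corrected density will equal s × 100 × count / traced length in μm. Raw density, s and corrected density will all be reported, with uncertainty in s carried into the group comparison.

**Verification.** Because evidence from different laboratories is mixed, we will confirm spreading through wall thickness and en face ZO-1 staining. Should endfoot areas indicate equal expansion perpendicular to our fixed-thickness sections, we will substitute s², which could reverse the apparent effect.

**Inference.** Only the corrected difference will be interpreted. Attributing it to blocked nuclear arrival will require live tracking, since the drug may also prolong mitosis.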